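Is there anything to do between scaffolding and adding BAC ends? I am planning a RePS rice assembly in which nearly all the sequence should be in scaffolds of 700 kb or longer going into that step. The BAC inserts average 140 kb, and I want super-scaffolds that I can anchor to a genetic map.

Your scaffolds are already at least five times longer than your inserts. A BAC pair will therefore usually fall within one scaffold or connect immediate neighbors, which is just what you want.

The known trouble in RePS rice assemblies arises with the proportions reversed. Linking scaffolds of about 30 kb with inserts four to six times longer can nearly double the span, and that calls for intermediate links first. Yours already have the length those links would provide. Add the BAC pairs directly and anchor to the map as usual.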